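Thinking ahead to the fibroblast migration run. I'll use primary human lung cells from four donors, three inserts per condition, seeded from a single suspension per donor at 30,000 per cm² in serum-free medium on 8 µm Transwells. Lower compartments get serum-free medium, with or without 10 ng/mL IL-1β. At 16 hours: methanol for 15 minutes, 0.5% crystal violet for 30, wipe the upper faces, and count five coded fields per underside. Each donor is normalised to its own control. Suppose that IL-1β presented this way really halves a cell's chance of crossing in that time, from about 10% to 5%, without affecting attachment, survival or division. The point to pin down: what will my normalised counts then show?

The underside count depends on the number of cells that attach, their chance of crossing, and any subsequent loss or division. A single suspension per donor equalises the input, and attachment, survival and division are unchanged by assumption. At 30,000 cells per cm², 10% crossing gives 3,000 per cm², while 5% gives 1,500 per cm². These correspond to 30 and 15 cells per mm², sparse enough to count individually.

Seeding density could distort the comparison if cells competed for pores or restrained one another through contact. Each cell has about 3,300 µm² available, so well-spread fibroblasts will often touch. However, a typical 8 µm membrane has roughly 100,000 pores per cm², about thirty for every cell that crosses in the control. Compressing the ratio would require pores or underside space to become limiting, and neither is close. Contact may influence baseline motility, but it starts equal in both conditions, and the upper populations remain similar, with 90% versus 95% left behind. Density is therefore unlikely to create or conceal a twofold difference.

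Incomplete wiping could add a background to both counts and pull the ratio towards 1. If 1% of upper cells remained and all were counted, the ratio would be about 0.55. Thorough wiping and focusing on the underside should keep the error smaller than that, so it would not alter the conclusion.

The normalised counts should be about 0.5 with IL-1β, against 1 for each donor's control. For illustration, five fields of 1 mm² would total roughly 75 cells per treated insert and 150 per control insert. Individual donors will scatter around that ratio, but the assay as planned should correctly show an approximately 50% reduction in crossing.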